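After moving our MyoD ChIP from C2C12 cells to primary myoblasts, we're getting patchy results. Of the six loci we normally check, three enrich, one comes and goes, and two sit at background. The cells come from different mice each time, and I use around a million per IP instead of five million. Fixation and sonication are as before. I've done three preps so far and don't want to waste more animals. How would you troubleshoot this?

My best bet is that fivefold fewer cells has pushed your weaker sites into the noise, with variation between preps adding to it. You can test that without any mice. Run C2C12 at one and five million cells side by side, with IgG and a negative locus, and compare percent input and raw Ct values. If the same loci drop out at a million, or the IP Cts are above about 32 with scattered replicates, material is limiting. Expand or pool the primaries to three to five million, or titrate down antibody and beads, using low-bind tubes and a small elution volume.

Next I'd suspect the cultures. Fibroblasts dilute the signal, and myoblasts start differentiating readily when crowded, which changes where MyoD binds. Stain a spare well from each prep for MyoD and myogenin, aiming for over 90% MyoD-positive cells. Preplate to remove fibroblasts, grow on collagen with bFGF, and harvest at a consistent passage and about 50 to 60% confluence. If your two negative loci are differentiation genes, they may really be unbound in proliferating primaries, so try 24 to 48 hours in differentiation medium.

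Third, the same sonication settings can shear differently with a new cell type and a more dilute sample. Reverse the crosslinks on leftover input from all three preps and look for fragments of about 200 to 500 bp. If they're off, run a short sonication time course. Check that all six primer pairs amplify those inputs normally too, since C2C12 came from C3H mice and your strain may differ under a primer.

If the C2C12 test looks fine at a million, and purity and shearing are good, the two consistent negatives are probably real differences between the cells. If you can't get enough material, CUT&RUN on around 100,000 cells is the fallback, once you've tested your antibody in C2C12. Either way, freeze early-passage vials from the next prep so that one isolation covers several experiments.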